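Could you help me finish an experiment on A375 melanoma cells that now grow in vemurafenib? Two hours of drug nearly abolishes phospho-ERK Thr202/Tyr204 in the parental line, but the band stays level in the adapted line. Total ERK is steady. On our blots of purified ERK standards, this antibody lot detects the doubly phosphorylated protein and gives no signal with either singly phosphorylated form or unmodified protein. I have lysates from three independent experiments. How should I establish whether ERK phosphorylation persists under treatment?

Most people would start with a quantitative Western normalised to total ERK, and that is the right choice here.

A level band at neighbouring sites can mislead when the antibody binds both single and double forms, because a gain in one can conceal a loss of the other. That calls for peptide capture and mass spectrometry against labelled partners. Your standards show that this antibody requires both phosphates, so losing either would remove the signal. You can go ahead with blots.

1. Measure protein concentrations and run a dilution series of your strongest sample. Choose a load within the linear range for both antibodies, since a saturated band can look unchanged.
2. Load parental and adapted samples, each with vehicle and drug, keeping all four conditions from an experiment on one gel.
3. Transfer, then check for even loading and transfer with a total-protein stain.
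4. Block and probe with the lot you tested, under the same conditions. Detect total ERK in a second fluorescence channel or on a matched blot.
5. Image without saturation, subtract local background, and divide phospho-ERK by total ERK in each lane.
6. Divide each treated value by its own line's vehicle value. Also compare the two vehicle values, in case adaptation changed the baseline.
7. Plot all three experiments individually and compare the lines using log fold changes, with a confidence interval. Count independent experiments as your replicates.

The parental response confirms that your drug stock works. If the adapted line's ratio stays near one while the parental ratio falls, report that doubly phosphorylated ERK persists at this dose and time. The mechanism will need further experiments, but the Western answers the question you have asked.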